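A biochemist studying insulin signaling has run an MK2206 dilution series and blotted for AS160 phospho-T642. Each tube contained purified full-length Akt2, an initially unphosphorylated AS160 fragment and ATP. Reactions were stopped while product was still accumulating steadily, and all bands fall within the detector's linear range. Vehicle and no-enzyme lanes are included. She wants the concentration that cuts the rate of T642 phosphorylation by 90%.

Ordinarily one titrates against the band, which can overdose cells when the goal is blocking Glut4 translocation, since phosphorylation can outlast that response. Evidence there is mixed, so cell work needs its own surface measurements and Akt2-W80A rescue. These tubes, however, contain purified proteins, and phosphorylation is the endpoint.

Product equals rate v times time t, so intensity is I = B + kvt, with no-enzyme background B and detection constant k. At equal times, v/v(vehicle) = (I − B)/(I(vehicle) − B). Plot this against concentration and read off where it reaches 0.10.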